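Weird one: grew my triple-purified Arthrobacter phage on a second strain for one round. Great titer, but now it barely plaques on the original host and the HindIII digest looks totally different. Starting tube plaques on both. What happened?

My best bet, given a totally different digest, is that your starting tube holds two phages and the second strain amplified the other one. Triple purification doesn't rule that out, and a mixture plaques on any strain that either member infects.

In order, I'd consider these:

1. A different phage may have taken over, either from the starting tube or picked up during that passage. Suspect this if the plaques look different or the digests have unrelated bands. The rare plaques on the original host could be leftovers of the first phage.
2. Restriction and modification is a close second. Phage DNA carries the methylation of the last strain it grew in, so one round on the second strain would remove the marks that protect it in the original host. The rare plaques would be escapees that have regained protection. Methylation can also block HindIII sites and merge fragments, so one pattern should have fewer, larger bands, or be uncut.
3. The second strain may have released a prophage, or recombined one with your phage. An unchanged prophage usually won't plaque on its own lysogen, so this is less likely if that is where you measured the great titer. Spot filtrate from uninfected cultures, with and without mitomycin C, on both strains, and switch propagation host if necessary.

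The quickest test is to plate both tubes on both strains and run a PCR specific for your original phage on three plaques from each plate, with uninfected lawn as a control. Without primers, purify plaques on the second strain, grow them there, plate them on the original host, amplify the rare survivors and repeat the digest. If the old behaviour returns, and flips again after another round on the second strain, that suggests modification, although a lingering mixture can do the same. Run both DNA preps side by side with uncut and lambda controls to exclude a partial digest.

To settle it, sequence both lysates, assemble de novo and inspect every well-covered contig. Electron microscopy may also show two particle types. If it's mixed, purify each phage on its own host using fresh media, verify by PCR and retest both host ranges.

Keep the starting tube, but don't trust it as a pure master until it's checked, and label every lysate with its propagation host.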